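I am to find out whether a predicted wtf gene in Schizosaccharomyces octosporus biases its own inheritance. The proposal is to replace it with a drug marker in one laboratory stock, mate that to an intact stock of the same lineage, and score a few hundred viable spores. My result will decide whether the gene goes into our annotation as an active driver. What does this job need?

If I rushed this and got an even split, I might label a working driver inactive. Half transmission is also what I would see if both parents supplied an antidote from another locus.

That happens in S. pombe. Some supposedly identical stocks carry the spontaneous antidote-only allele wtf18-2, and having it in both parents takes wtf13 from nearly nine tenths of viable spores to about half. Deleting it restores drive. Whether such alleles affect other natural drivers, including mine, is unsettled, but the same precautions are the sensible place to start.

First, I'll rank the antidote-only paralogs by protein similarity to my gene's predicted poison, keeping close but imperfect matches on the list.

Second, and most important, I'll get sequences from the two cultures I will actually mate. Their common lineage doesn't guarantee matching genes. I'll amplify the target locus and the top paralogs with unique flanking primers and Sanger-sequence each gene from end to end.

Third, I'll align the reads to the reference and to my candidate driver. I'm looking especially at the last exon, for driver-like tracts, matching repeat numbers and matching C-terminal residues. A match only makes a paralog a suspect, since sequence alone can't establish suppression.

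Fourth, if everything is reference sequence, I'll do the planned cross. If I have a suspect, I'll delete it so that neither parent carries it. My check will be to run the original pair alongside, since higher transmission after deletion would show that the paralog was masking drive.

Fifth, I'll divide the drug-sensitive colonies by the total and calculate a binomial interval. A result near half could still reflect a reference allele or a gene I didn't screen. In that case, I'll record that drive was not detected in this background and move a copy into a divergent isolate, with an empty-vector control, before assigning any annotation.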